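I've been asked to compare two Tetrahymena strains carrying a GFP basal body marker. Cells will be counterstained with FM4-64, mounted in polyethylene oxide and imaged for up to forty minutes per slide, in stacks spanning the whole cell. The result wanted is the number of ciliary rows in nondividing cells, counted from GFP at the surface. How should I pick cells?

The obvious worry is missing rows on the far side, but the stacks cover both surfaces. What makes me pause is the long confinement, since living cells can respond to restraint by changing the very thing being measured. Tetrahymena held in this polymer increasingly develop apparent multivesicular phagosomes, possibly from stress, and these collect FM4-64. If I were scoring overlap with the dye, I would inspect that channel and keep only cells with few or none.

To mislead me, though, the response needs a route into my number. Ciliary rows are built during growth and inherited through division, so their number is settled before mounting. Dye gathering in the cytoplasm won't add or remove a row, and even an autofluorescent vacuole looks nothing like a line of surface dots.

The bodies may well appear on my slides. I'll take every stationary, intact, nondividing cell with countable rows, whatever its dye pattern, and use the full forty minutes.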